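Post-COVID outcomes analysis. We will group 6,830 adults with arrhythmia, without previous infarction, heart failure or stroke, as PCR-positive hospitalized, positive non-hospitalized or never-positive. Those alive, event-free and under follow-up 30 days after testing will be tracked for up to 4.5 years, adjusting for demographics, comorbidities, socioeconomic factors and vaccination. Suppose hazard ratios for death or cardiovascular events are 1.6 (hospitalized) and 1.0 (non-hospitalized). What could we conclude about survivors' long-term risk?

If I imagine this conclusion proving wrong despite good adjustment, I first look back at the 30-day entry rule. It will remove more hospitalized patients, probably the frailest. That would badly understate risk counted from infection, but my question concerns survivors, and those still alive and event-free are the population I want. Losing the frailest would also tend to lower the hospitalized ratio, so it is unlikely to create 1.6. Among non-hospitalized patients, early events should be too few to conceal much harm. Dropout would have to be substantial and strongly related to prognosis within just one month, and nothing suggests that.

Working further back, I reach admission itself. Frailer people are more readily hospitalized, and recorded comorbidities capture frailty imperfectly. To explain all of 1.6, an unmeasured factor would need to be roughly two to three times as common in that group and raise event rates by a similar factor, beyond everything already adjusted for. I think some contribution is likely. That limits attribution to the virus, but those patients would still have the higher risk.

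Assuming reasonably narrow intervals, I'd conclude that among these adults with arrhythmia who were alive and event-free at 30 days, those hospitalized with COVID-19 had about a 60% higher adjusted hazard of death or cardiovascular events than never-positive patients, averaged over follow-up. Non-hospitalized survivors showed no detectable excess. The 30-day restriction suits that prognostic conclusion, which supports closer follow-up of hospitalized survivors.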